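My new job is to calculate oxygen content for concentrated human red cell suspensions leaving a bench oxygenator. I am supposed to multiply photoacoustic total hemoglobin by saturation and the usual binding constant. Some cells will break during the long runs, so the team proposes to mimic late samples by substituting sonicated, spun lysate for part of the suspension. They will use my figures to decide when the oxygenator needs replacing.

Spun lysate lowers photoacoustic total hemoglobin about one for one, while estimated saturation hardly changes. In our mock samples, then, the total T will follow intact cells, and 1 − T/T0 will give the rough lysate fraction against an unlysed baseline T0. If real breakage does likewise, I'd understate oxygen content and blame the oxygenator.

I can't just correct by that rule, though. The spin might be removing hemoglobin, which our circuit keeps.

So I'll freeze-thaw some suspension, check lysis by microscope and discard nothing. I'll mix it 30:70 with intact suspension and confirm, with an assay that lyses everything, that hemoglobin matches the unlysed control. Then I'll compare amplitudes across three preparations at matched oxygenation, temperature, stirring and geometry. A 30:70 saline dilution has to read clearly low.

If only saline does, I'll keep our calibration up to 30% lysis. If the lysate reads low too, I'll take hemoglobin for the oxygen calculation from the fully lysing assay. Either way, I'll track damage by supernatant hemoglobin for now.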